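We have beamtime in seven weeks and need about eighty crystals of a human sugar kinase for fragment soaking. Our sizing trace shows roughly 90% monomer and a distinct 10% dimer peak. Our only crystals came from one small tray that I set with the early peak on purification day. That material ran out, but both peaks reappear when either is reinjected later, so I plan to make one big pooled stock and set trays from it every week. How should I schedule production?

Build the schedule around fresh dimer, since that is the only material known to give you crystals. Peaks that resolve on a column exchange slowly enough to enter drops as different samples. A pooled stock would not reproduce your successful sample, and even isolated dimer may stop working as it re-equilibrates in the refrigerator. Fortunately, 10% need not be your ceiling, because a few days of storage before separation can sometimes make dimer the majority.

Use the first week to establish the supply.

1. On purification day, put a third to a half of the batch at 4 °C, at several mg/mL if soluble. Diluting it would favour monomer.
2. Run the remainder, collect each peak without the overlap, and set drops at once. Snap-freeze the surplus in single-use portions.
3. For three days or more, analyse the stored portion daily with an identical load and volume. Divide the dimer area by the sum of both peak areas. One overnight reading can miss most of the rise.
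4. Once the fraction is steady, run the preparative column. Bring this forward if the void peak grows or total recovery declines, and use gels with and without reductant to look for proteolysis or disulfides. If storage adds no dimer or damages the kinase, scale up fresh preparations instead.
5. Have plates waiting, then concentrate and dispense immediately. Test both species around your hit and in the same screens, at equal mass concentration and temperature.
6. Recheck both pools on days one and three, along with a thawed portion. If frozen dimer stays dimeric and crystallizes, use it for weekly production. Otherwise, separate before every session.
7. Log species and hours since elution. If the crystal yield slips, try new column fractions before adjusting the precipitant. Keep old plates for months in case better forms emerge.

The evidence behind this is slim, so confirm the timing and the productive species before committing your fragments.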